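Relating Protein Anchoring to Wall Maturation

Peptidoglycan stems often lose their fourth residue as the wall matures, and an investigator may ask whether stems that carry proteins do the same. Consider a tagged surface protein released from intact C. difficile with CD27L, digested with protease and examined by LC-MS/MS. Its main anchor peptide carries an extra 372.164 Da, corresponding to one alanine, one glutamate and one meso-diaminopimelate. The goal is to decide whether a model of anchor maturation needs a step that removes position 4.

The usual reading assumes amidase cleavage and calls this positions 1–3, but positions 2–4 have the same formula. In this preparation, stems can lack L-Ala and begin at D-Glu, so the alanine most likely occupies position 4, reversing the biological conclusion.

Search with and without position 1 before modeling. Glu loss (129.043 Da) leaving y ions shifted by 243.122 Da, together with C-terminal alanine loss (89.048 Da), supports retention of position 4. Losses of 71.037 and 200.080 Da support its absence. Evidence for trimming is limited, so require several concordant, stem-specific ions.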